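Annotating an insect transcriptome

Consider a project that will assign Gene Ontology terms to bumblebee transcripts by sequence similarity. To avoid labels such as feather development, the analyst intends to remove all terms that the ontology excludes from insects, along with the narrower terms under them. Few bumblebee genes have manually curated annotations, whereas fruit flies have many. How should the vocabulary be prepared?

Annotations arise when curators attach genes to terms, and each term inherits the organism restrictions of its ancestors. The two can conflict. In the April 2024 ontology, deleting branches barred from green plants erases some curated Arabidopsis root annotations. Should insects share this problem, real bee functions could disappear too. Intersect the proposed deletions, with and without "regulates" links, with curated annotations from all insects, since bumblebee records are too sparse. Read the sources for any matches, move misplaced annotations, exempt sound terms and discard unsupported annotations. Then delete the remainder.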